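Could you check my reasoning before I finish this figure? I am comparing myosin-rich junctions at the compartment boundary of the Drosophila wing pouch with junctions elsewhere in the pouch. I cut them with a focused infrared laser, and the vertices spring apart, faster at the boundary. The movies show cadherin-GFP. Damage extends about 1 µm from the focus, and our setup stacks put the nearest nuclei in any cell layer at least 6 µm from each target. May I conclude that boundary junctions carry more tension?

Yes, go ahead with the usual recoil analysis. Outward movement becomes suspect in flat, overlapping epithelia, where a nucleus just beneath the junction can be struck by the same shot and the response can resemble tension. Your nuclei are at least 6 µm away and damage reaches about 1 µm, so that explanation does not apply.

Track the separation of the two vertices, calculate initial recoil speed, and compare boundary with other junctions using discs as replicates. Provided that local drag is similar, faster recoil indicates higher tension at the boundary.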